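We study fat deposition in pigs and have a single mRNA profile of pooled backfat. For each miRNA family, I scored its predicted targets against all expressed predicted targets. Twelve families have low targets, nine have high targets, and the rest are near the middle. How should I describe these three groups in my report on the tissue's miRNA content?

Describe the twelve as possibly abundant, provided one-sided Wilcoxon and Welch tests support the lowering at p < 0.1. Combine the nine with the middle group as showing no evidence of repression. Inside one profile, high targets do not identify miRNAs detectably rarer than middling targets do. Such sets often have lengthy, GC-poor 3′UTRs and may be high for reasons unrelated to miRNA loss, so check those features. If scarcity matters to your report, measure the nine by RT-PCR alongside several families from the middle.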